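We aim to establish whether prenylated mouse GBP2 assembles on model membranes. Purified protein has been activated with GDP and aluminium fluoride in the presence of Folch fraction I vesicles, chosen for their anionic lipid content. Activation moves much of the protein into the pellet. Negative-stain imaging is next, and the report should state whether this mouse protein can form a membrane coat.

No conclusion will rest on Folch alone. Farnesylated human GBP1 mostly forms free discs and stacks beside these vesicles, even with added PS or PI(4,5)P2, yet binds brain polar extract or Folch containing 25% cholesterol. Its polymers also sediment unaided. Reports from different groups are mixed, and mouse GBP2 may behave differently, so we will test its preference directly.

The panel will comprise Folch, Folch with 25% cholesterol, polar extract and no lipid. Human GBP1 on polar extract will be the positive control. We will start at 10 µM protein and 0.5 mg/ml lipid, then titrate protein for each mixture.

FRET will report binding, using Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE. With excitation at 495 nm and direct acceptor emission subtracted, I590/(I590 + I520) must rise clearly upon activation.

Tenfold dilutions will then be stained and inspected on and between vesicles, against the lipid-free sample. We will report a coat only where a fringe follows the membrane and FRET rises. Any negative finding will apply only to the lipids tested.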